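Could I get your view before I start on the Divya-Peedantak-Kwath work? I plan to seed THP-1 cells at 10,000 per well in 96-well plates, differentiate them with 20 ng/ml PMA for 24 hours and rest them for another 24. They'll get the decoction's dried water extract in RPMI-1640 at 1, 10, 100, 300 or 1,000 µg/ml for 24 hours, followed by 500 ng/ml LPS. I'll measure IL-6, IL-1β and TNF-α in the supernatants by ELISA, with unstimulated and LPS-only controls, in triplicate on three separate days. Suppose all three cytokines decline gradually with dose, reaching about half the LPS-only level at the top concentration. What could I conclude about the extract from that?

Let's start with what each ELISA reading represents: the number of working cells multiplied by what each releases. We could halve it by losing cells, and 1,000 µg/ml is a substantial exposure on top of PMA and LPS. To explain the whole result, though, we'd need roughly half the cells dead or detached. Water extracts are often tolerated in this range, and toxicity usually appears fairly steeply at the upper doses. Lytic death also tends to release IL-1β. A gradual decline in all three cytokines across a thousandfold range therefore fits reduced production better, although cell loss could contribute at the top dose. An ATP assay on the same wells after collecting supernatant would size that contribution, with cell-free extract wells to check interference.

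Next, let's look at the 24-hour pretreatment. Plant preparations can carry endotoxin or polysaccharides that stimulate macrophages and leave them tolerant to later LPS. That would still be real suppression, but with a different meaning. Enough stimulation to halve the response would probably release some TNF-α during pretreatment, so we can check medium from extract-only wells. Nothing in the proposed pattern specifically points to tolerance, so I'd treat it as an open question about mechanism.

Our likeliest reading is that the extract modestly and dose-dependently reduces LPS-induced cytokine release from THP-1 macrophages, with about 50% inhibition at 1 mg/ml. I'd go ahead, including the viability reading so we can show that the reduction holds per living cell. Viability around 90% would leave the conclusion intact, whereas a fall that tracks the cytokines would overturn it. We would have evidence of low-potency anti-inflammatory activity in culture, without yet knowing the pathway or whether drinking the decoction produces comparable exposure.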